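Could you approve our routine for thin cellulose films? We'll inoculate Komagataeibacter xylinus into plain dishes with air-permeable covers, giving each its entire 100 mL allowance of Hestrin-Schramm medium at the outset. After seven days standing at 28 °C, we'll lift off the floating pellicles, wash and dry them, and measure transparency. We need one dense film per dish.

Oxygen supply is the usual question, and your permeable covers answer it. You do have an unsupported layer that must end up in one piece. Surface growth can split into separate layers when added liquid buries the old one and a new one starts above it. That is why pellicles fed from the top, even by 1 mm daily, become loose stacks unless the first is anchored in mesh of about 1 mm aperture at the starting surface.

But that requires liquid to arrive after the pellicle exists, and all of yours goes in beforehand. Growth will stall at about a week, which suits a thin, dense film. Run it as written, without mesh.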